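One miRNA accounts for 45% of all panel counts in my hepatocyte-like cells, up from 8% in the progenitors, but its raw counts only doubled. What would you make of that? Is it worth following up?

It's probably worth following up, but first find out why everything else fell. If its counts doubled while its share rose from 8% to 45%, total counts dropped to about 36% of the progenitor level, and the other miRNAs together dropped nearly fivefold.

The likeliest explanation is less effective input in the hepatocyte-like samples, from overestimated RNA concentration, extraction carryover or poor small RNA recovery. In that case, the true induction could be nearer ninefold. Alternatively, a few dominant progenitor miRNAs, such as the miR-302 family, may have switched off, inflating the share of one that really only doubled. A global fall in miRNA content is less likely.

Plot the raw counts against each other on log axes. A uniform downward shift suggests input or recovery, whereas a few collapsing species suggest biology. Check the ligation controls and spike-ins too, if present. Weak controls call for RNA cleanup and a rerun, while low input calls for fluorometric requantification. Avoid normalizing to total counts here.

Then run qPCR on three independent differentiations, using equal input, a spike-in added at lysis, and two or three stable reference miRNAs. If it's miR-122, a strong rise is expected and mainly supports hepatocyte identity, so include primary hepatocytes as a benchmark. If it's something unexpected and the rise holds, try inhibiting it and measuring albumin secretion and CYP3A4 activity.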